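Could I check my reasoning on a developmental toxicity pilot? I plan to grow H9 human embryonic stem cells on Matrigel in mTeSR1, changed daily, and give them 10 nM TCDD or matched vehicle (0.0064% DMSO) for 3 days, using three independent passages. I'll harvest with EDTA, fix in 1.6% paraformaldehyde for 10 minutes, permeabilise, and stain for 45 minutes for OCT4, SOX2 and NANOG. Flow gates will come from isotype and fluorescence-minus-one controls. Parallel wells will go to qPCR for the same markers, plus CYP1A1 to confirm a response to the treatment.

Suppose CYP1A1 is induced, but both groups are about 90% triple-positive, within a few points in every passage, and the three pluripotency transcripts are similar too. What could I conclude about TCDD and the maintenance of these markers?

Following the dose first, some TCDD will stick to plastic and Matrigel, but CYP1A1 induction shows that enough reached the cells to activate AHR. The accompanying DMSO could in principle shift pluripotency in both groups. However, that generally takes tenths of a percent or more, and yours is over fifteen times below 0.1%. Controls that are 90% triple-positive also leave ample room to see a fall.

Next, could affected cells be left behind? Medium changes remove dead cells, EDTA favours release of undifferentiated colonies, and staining washes lose a few more. To hide an effect, a sizeable marker-negative population would have to disappear selectively. Your qPCR wells, if lysed directly, bypass harvesting, fixation and gating, and they agree. Their unchanged transcripts also argue against lingering protein concealing a shutdown.

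You could therefore conclude that 10 nM TCDD for three days activates AHR without appreciably changing OCT4, SOX2 and NANOG maintenance in H9 cells in mTeSR1. That is a sound negative result for the attached cells in a medium that strongly supports self-renewal. Whether TCDD alters their subsequent differentiation is a separate question, and a sensible next experiment.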